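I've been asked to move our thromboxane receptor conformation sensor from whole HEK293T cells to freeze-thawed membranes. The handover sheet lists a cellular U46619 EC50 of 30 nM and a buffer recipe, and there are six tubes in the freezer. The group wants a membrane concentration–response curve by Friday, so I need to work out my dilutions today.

My instinct is to reuse 30 nM as the midpoint, since this sensor has no amplification to lose. But that assumes affinity survives disruption, and at prostanoid receptors it often drops, even with the buffer unchanged. I should expect 10 to 30 times higher, around 300–900 nM. I'll make eight half-log dilutions from 9 nM to 30 µM, solubility permitting. Since findings differ between labs, I'll measure whole cells alongside to see whether ours really shifts, and I won't normalize either curve until it saturates.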